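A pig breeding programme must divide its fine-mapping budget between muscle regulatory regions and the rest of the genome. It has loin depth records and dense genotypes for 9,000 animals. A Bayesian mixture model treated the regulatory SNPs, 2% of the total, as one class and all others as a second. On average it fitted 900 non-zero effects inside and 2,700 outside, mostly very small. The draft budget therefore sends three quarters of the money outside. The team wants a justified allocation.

The allocation depends on where causal variants lie, so start with how a fitted effect gets its location.

Write the phenotype as y = Xb + e, with standardised genotypes. A SNP correlated at r with a causal variant of effect b can mimic it with effect rb, explaining r² of its variance. When b is tiny and r is high, the data barely distinguish them.

The remainder has 49 times as many SNPs and offers many such substitutes. Its count therefore mixes real outside signal with leakage. With a few thousand causal variants, leakage alone can supply hundreds or thousands of effects. That range rests on idealised simulations with long-range linkage disequilibrium, so it provides no correction factor. The unknown must be calibrated locally.

1. Average counts by class and effect-size component over independent chains. Agreement checks convergence, but every chain can leak alike.
2. Calculate enrichment from the non-zero rates: (900/0.02)/(2,700/0.98) is about 16. This is probably conservative.
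3. Approximate each class's variance as 0.0001 × small count + 0.001 × medium count + 0.01 × large count, using BayesRC's usual components. Leakage can inflate the outside share here too.
4. Do the decisive step: simulate phenotypes on these pigs' genotypes, matching heritability, sample size and classes. Start with all causal variants inside, move increasing fractions outside, and refit replicates.
5. Keep every scenario that reproduces the table. Discount outside counts and variance only if the simulations show substantial leakage.
6. Sum inclusion probabilities in 50 kb windows, since linked SNPs share signal. Well-supported large outside effects, weakly linked to the annotation, deserve follow-up.
7. Compare validation accuracy with a model without classes to see whether the annotation helps prediction.

Budget across the retained scenarios. If they include the all-inside case, the counts cannot justify sending three quarters outside, although complete capture remains unproven.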